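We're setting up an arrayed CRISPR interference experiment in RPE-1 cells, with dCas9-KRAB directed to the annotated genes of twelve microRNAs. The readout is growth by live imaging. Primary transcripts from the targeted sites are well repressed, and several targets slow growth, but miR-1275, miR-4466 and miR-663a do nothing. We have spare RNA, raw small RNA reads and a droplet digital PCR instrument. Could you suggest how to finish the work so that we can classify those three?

Leave them unclassified until you know that the mature RNAs fell. All three also match transcribed ribosomal DNA (rDNA), most of which was absent from older assemblies. Silencing an annotated gene could therefore lower its primary transcript while another source carries on.

1. Begin with the measurement that matters most. Run digital PCR for each mature RNA in targeted cells and non-targeting controls, including a target-free synthetic RNA pool as a blank. Unchanged growth is informative only if the RNA is depleted.

2. Look up all twelve mature sequences in T2T-CHM13. Leave off the hairpin flanks, which can conceal alternative sites. Targets with a unique full-length match and their own precursor reads can be interpreted normally.

3. Reprocess your reads with rDNA filtering disabled and multimappers kept. For counting, combine the annotated loci, housekeeping controls and one entire rDNA repeat of about 45 kilobases, including the intergenic spacer. Signal on that repeat is pooled across copies.

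4. Examine strand-specific PRO-cap for starts and PRO-seq for nascent 3′ ends. Seek matching boundaries, and assign loci using reads that run past the common sequence. The miR-1275 match lies in a short spacer promoter transcript.

5. The other two lie in the 5′ external transcribed spacer, where ribosomal precursor synthesis overwhelms run-on data. Use α-amanitin, rRNA-depleted NET-seq there, looking for repeatable peaks of roughly 50 nucleotides over predicted hairpins. Verify the boundaries in another cell type.

6. Where mature RNA persists, distinguish incomplete repression from a second source by deleting the annotated hairpin and sequencing the clones. The normalised clone-to-parent ratio estimates mature output from elsewhere divided by total mature output. Repeat counts cannot predict this, and depleting Drosha or Dicer cannot replace it.

Transcription of the repeats does not prove that they supply mature microRNA. Laboratories have reached different conclusions, and the annotated miR-1275 gene may account for all of its signal, so judge each target by your own measurements.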